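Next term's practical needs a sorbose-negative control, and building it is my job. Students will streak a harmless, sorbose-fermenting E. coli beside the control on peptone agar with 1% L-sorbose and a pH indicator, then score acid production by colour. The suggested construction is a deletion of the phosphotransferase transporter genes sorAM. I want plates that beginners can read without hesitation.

A clear colour contrast depends on the control really leaving sorbose unfermented. Removing sorAM does not assure that, since strain PBIO729 still grows on 1% sorbose without those genes. Removing its reductase gene sorE stops use, whichever route turns out to bring the sugar in.

Our teaching strain could behave differently, so I will test its transporter mutant beside the parent. They get about 72 hours in minimal medium with 1% sorbose, with glucose and with no carbon. I will also divide growth-curve area in sorbose broth by area in plain broth. Growth on sorbose alone, or a ratio convincingly over one, disqualifies the control.

A ratio convincingly under one matters too. Sorbose inhibits the PBIO729 sorE mutant in broth, and I do not want students interpreting a thin streak as simple hunger. If my control is inhibited, I will try less sugar while checking the parent's colour, and explain any remaining sensitivity in the handout.

I will use the sorAM mutant only if it passes. Otherwise, I will try an in-frame sorE deletion, then retest and complement it before pouring the class plates.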